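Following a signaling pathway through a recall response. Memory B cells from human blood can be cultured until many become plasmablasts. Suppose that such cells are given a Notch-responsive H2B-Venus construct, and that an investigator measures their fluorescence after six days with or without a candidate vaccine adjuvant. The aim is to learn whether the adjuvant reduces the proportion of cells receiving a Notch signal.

Counting dim cells cannot settle this. In mice with such a reporter, about half of marginal zone B cells are dim despite abundant Hes1, a Notch target. In mouse LPS cultures, more differentiated cells are more often dim after equal numbers of divisions. Human cells are untested, so presume neither fidelity nor failure.

Load a division dye before culture, stain for plasmablast markers at harvest, and compare Venus between treatments within each generation and stage. Measure Hes1 in dim and bright cells. Infer reduced signaling only where matched cells lose both Venus and Hes1.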